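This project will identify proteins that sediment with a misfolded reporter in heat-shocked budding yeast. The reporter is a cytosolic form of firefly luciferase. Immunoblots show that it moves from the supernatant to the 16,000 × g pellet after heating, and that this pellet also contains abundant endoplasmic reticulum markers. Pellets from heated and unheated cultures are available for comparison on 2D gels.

We will wash the pellets with 1% Triton X-100 to reduce membrane contamination, then rinse with detergent-free buffer. Such washing is a concern for disulfide-linked aggregates of membrane-anchored proteins, which it can enlarge until they resist reducing focusing buffer. Cytosolic luciferase has no membrane anchor, so the membranes here are background and the standard cleanup is appropriate. Washed pellets will be extracted in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, clarified and focused. Heated and unheated samples will be handled identically.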